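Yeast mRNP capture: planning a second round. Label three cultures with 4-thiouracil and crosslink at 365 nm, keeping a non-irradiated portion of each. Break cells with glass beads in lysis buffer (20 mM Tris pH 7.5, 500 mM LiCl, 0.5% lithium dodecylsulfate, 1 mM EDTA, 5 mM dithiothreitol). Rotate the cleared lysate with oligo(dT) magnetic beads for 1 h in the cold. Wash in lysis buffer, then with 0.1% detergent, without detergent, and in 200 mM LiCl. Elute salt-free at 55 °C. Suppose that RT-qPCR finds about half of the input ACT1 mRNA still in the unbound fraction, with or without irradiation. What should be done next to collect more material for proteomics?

I picture an ACT1 message leaving the irradiation step with perhaps a protein covalently attached. At lysis, dodecylsulfate and dithiothreitol strip off its other partners and largely disable the nucleases. It then spends an hour in cold, high salt, where the lithium detergent stays soluble and its tail can pair with oligo(dT). If it finds no site, it remains in the supernatant with its crosslink intact, so it should still be the material I want. Similar depletion without irradiation suggests that UV treatment is not what kept it there.

Could it lack a usable tail? Yeast tails are short, typically a few tens of residues, and an old or broken message could amplify by qPCR while being unable to bind. To make another round pointless, however, nearly all the leftovers would have to be like that. Roughly 15 adenosines should suffice in cold 500 mM LiCl, and this buffer protects RNA well. I expect some uncapturable molecules, but limited bead capacity or incomplete binding in a concentrated lysate probably accounts for much of the remainder.

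I also wonder what happens while it waits for the beads to be washed and eluted. Nucleases that survive denaturation get more time to act, but a few hours on ice in this buffer should cost little. I would keep it undiluted and avoid heating it.

I would therefore save the unbound lysate and capture again for an hour, using fresh beads or eluted beads re-equilibrated in lysis buffer. I would keep the washes and elution unchanged, treat the non-irradiated portions identically with their own beads, and pool successive eluates within each sample. If the same fraction binds again, I would gain roughly 50% more material, though short tails may reduce that. I would measure ACT1 in the new eluate and supernatant, and run a third round if depletion continues.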